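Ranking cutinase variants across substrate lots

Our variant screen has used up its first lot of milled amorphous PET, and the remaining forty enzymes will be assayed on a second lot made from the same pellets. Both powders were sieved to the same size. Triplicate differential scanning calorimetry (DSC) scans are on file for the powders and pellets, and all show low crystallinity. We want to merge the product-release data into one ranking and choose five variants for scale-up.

1. Qualify both lots before merging. Milling can turn readily digested mobile amorphous PET (MAF) into resistant rigid amorphous PET (RAF) without raising crystallinity, so good variants may rank poorly on a damaged lot.

2. Open the first heating scans, because melting erases milling history. Confirm that heat capacity was calibrated.

3. Extrapolate the baselines on either side of the glass transition to its midpoint, avoiding peaks. Divide their gap (W/g) by the heating rate (K/s) to obtain ΔCp. Only mobile material contributes to this step.

4. Calculate MAF = ΔCp/(0.405 J/(g·K)). Obtain crystallinity from the melting and cold-crystallization enthalpies as Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then RAF = 1 − Xc − MAF.

5. Merge only if both lots match the pellets. Start with three percentage points for Xc and five for MAF and RAF, refining these unvalidated limits from replicate scatter.

6. If a lot has lost MAF and gained RAF, repeat its assays on qualified powder, pre-frozen in liquid nitrogen and milled cold. Run the parent enzyme on every lot, since DSC can miss surface damage.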